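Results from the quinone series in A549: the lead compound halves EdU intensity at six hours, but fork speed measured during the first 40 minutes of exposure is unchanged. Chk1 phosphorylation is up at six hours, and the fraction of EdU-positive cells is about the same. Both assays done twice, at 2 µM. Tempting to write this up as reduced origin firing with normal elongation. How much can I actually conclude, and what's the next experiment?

You can conclude that S-phase cells incorporate less EdU at six hours, with checkpoint activation, and that forks aren't immediately slowed. Reduced origin firing is plausible, but normal elongation is unsupported at six hours, since damage could build up and halve fork speed by then. Some quinones must be reduced in the cell before they damage DNA, so if yours does, a 40 minute measurement could precede most of the lesions. The unchanged EdU-positive fraction fits either explanation.

Next, run fibers and EdU side by side at one, three and six hours in 2 µM compound, with matched vehicle. Label for 20 minutes each with CldU and IdU at the end of exposure, keeping drug present. Score speed, stalled forks and new origins, with three independent repeats.

Normal speed at six hours with fewer new origins and no extra stalling would support your interpretation. Tracks about half as long could explain the EdU drop by themselves, while an intermediate result suggests both. Combing for interorigin distances would strengthen an origin claim.

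Include an arm with ATR inhibitor, such as 2 µM VE-821, for the final hour, plus inhibitor alone. Recovery of EdU toward the inhibitor-only level suggests checkpoint suppression of origins, although extra firing can also mask slow forks.

Plot EdU against DNA content too, since a shift within S phase can change intensity. For now, I'd write "reduced DNA synthesis at six hours without detectable immediate fork slowing."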